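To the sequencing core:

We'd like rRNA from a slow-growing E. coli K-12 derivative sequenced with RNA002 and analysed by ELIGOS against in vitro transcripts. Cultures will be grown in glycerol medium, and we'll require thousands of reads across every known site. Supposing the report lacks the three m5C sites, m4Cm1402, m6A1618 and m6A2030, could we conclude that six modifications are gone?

Reply:

Thin coverage is the usual objection, but your depth requirement deals with that. The difficulty is that you'd be giving equal weight to every item missing from a list. An assay can have fixed blind spots, even among chemically identical targets, and these come up empty whether or not anything has changed.

Five of your six are normally uncalled in wild type: 16S C967, C1402 and C1407, and 23S C1962 and A1618. Counting them would turn one possible defect into a sweeping failure of methylation. The sixth, A2030, is normally called, although it carries the same modification as A1618. The reason is unknown.

Since results vary between laboratories, please send the parental strain so that we can check this pattern under identical processing. If it holds, report five sites as undetermined and A2030 as a candidate loss or reduction of RlmJ methylation. We would then see whether its error rate has fallen towards that of the unmodified transcript. If so, examine rlmJ and its promoter, and confirm the site by SELECT or oligonucleotide mass spectrometry.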